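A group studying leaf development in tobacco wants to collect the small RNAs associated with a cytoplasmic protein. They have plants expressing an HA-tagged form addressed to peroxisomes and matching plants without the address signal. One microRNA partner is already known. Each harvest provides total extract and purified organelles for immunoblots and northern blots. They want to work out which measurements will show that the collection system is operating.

Consider what each pool contains at harvest. Peroxisomal fusion equals the amount imported minus whatever was degraded or exported. Peroxisomal cargo equals the RNA delivered minus its own losses. These losses need not match, because RNA can remain enclosed after its carrier is gone. Total extract also includes fusion outside the organelles.

A strong total band, plentiful cargo and almost no peroxisomal fusion can therefore coexist. If the protein itself is scarce, replacing anti-HA with an antibody against it will not solve the problem. Enrichment like that of a resident enzyme is thus an unreliable requirement.

Import is better isolated by changing only the targeting signal. Purify both lines in parallel from fresh leaves, confirm the microRNA in both total extracts, and check comparable marker recovery. Cargo appearing reproducibly only with the signal indicates import, although it cannot give the fraction imported. Since little fusion may remain, blot it separately with more peroxisomal protein than the marker, titrating and reporting the load.

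The supporting evidence is limited to Arabidopsis, and neither degradation nor export is proven. Run these controls in tobacco before collecting unknown RNAs.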